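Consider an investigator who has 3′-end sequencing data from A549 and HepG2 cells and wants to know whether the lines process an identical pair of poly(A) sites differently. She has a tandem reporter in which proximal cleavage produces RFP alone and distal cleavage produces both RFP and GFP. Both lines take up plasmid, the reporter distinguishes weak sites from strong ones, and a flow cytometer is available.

Her most important decision is how to deliver the reporter. Transient transfection can make lines appear similar when their endogenous genes behave differently. Correct responses to site strength or inhibitors do not exclude this problem. Integrating the same reporter with piggyBac can recover the difference. Chromatin, elongation rate and copy number are possible explanations, but none is established, so reducing plasmid dose should not be treated as a substitute.

1. Combine a weak proximal site with a strong distal one, so that enough long transcript remains for GFP to be measured. Prepare a control with no proximal site.
2. Place each construct under a doxycycline-inducible promoter between piggyBac repeats, and provide rtTA and a selection marker.
3. Co-transfect with transposase. Make three independent polyclonal pools per construct in each line to average out insertion-site effects.
4. Select and passage for about two weeks. Keep a parallel culture without transposase or selection. When it no longer fluoresces on induction, free plasmid has cleared.
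5. Run a pilot spanning 24 to 72 hours of induction to confirm when the ratio settles. Induce both lines together and read them by flow cytometry, usually at about 48 hours.
6. Gate on RFP-positive cells and calculate: score = median log2(RFP/GFP) of the reporter − median log2(RFP/GFP) of the same line's control. The subtraction corrects for translation differences. Higher scores indicate greater proximal usage, and each pool is one replicate.
7. Compare the direction with endogenous proximal-to-distal ratios. Include intronic sites, which may show a clearer bias than sites within 3′UTRs.
8. If desired, titrate JTE-607 from 0.1 to 10 µM. The ratio should fall more steeply in the line with greater processing activity.

The evidence for masking comes from few lines and reporters, which makes the endogenous check important. There is no general factor for converting transient measurements into integrated ones.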